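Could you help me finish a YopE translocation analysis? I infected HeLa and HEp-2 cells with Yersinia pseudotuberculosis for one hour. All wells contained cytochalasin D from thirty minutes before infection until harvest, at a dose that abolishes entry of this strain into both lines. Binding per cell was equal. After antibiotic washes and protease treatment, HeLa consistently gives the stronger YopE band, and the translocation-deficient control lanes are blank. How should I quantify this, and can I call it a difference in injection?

Yes, that reading is reasonable. Protected bands can mislead when one line internalizes more bacteria, because effector within or secreted by those bacteria also escapes the protease. Your cytochalasin D prevented entry in both lines throughout, so that source is absent.

Proceed with ordinary densitometry. Use exposures in the linear range, subtract background, and divide YopE by a host loading control. Calculate the HeLa-to-HEp-2 ratio for each independent infection and summarize it with its uncertainty. Report greater injection into HeLa at equal binding, stating that both lines were treated with cytochalasin D.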